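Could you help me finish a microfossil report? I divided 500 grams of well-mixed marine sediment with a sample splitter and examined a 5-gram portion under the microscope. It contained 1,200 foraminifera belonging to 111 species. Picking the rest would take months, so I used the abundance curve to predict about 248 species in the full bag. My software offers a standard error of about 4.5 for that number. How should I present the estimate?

Recalculate the error first. Your 4.5 matches √(α ln 2) for your logseries diversity, α ≈ 30, so check whether the software uses Fisher's variance. That formula takes no account of your having picked only 1% of the bag.

Mass can stand in for area here, so use a = 5, A = 500, s = 111 and n = 1,200.

First, test the logseries fit by chi-squared. Next, solve s = α ln(1 + n/α), and obtain ω = aα/n and S = α ln(1 + A/ω).

Then define U = S − s, x = a/(a + ω) and X = A/(A + ω), and evaluate

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

This includes both the unseen species and the uncertainty in the fit. The standard error becomes about 19, so present 248 ± 37 as your 95% interval.

Say that it assumes a logseries for the whole bag. Picking a second portion would test the prediction at double the mass, but cannot confirm a hundredfold extrapolation.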